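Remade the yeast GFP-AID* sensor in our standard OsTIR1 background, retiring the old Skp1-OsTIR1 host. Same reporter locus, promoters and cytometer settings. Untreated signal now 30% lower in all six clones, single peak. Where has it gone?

Most likely it is being degraded. Plain OsTIR1 recognises AID* to some extent without added auxin, and a 30% loss is quite plausible for that leak. In budding yeast, fusing Skp1 to it tends to reduce the leak and slow induced degradation, so your old host was probably preserving the baseline. Six matching clones with single peaks argue against a bad integrant or a mixed population.

The quickest test is to run both hosts side by side in log phase, with the same reporter in a strain lacking TIR1 and a nonfluorescent control for background subtraction. Use one batch of synthetic medium, since rich medium adds fluorescence and can contain traces of auxin. Calculate each host's leak as 1 − F(receptor)/F(no receptor), where F is the untreated, background-subtracted signal. If the new strain sits below the receptor-free one, and deleting its TIR1 restores the signal, you have your answer. The TIR1 antagonist auxinole, if you have some, should also raise the signal over a few hours, though a negative result is less informative.

If removing TIR1 changes nothing, look at the hosts themselves. Smaller cells carry less GFP, so compare forward scatter and gate on singlets of matching size. Then check whether the old strain had extra reporter copies, by qPCR, if you integrated a plasmid. If your comparison was against historical readings, the same-day run will also expose cytometer drift, which happens even at fixed settings.

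A leak need not spoil the sensor, and the new one will probably respond faster. Run an auxin dose series, say 0, 1, 10, 100 and 500 µM IAA for two hours, and if the range is still adequate, keep the strain and normalise to its own untreated signal. Just avoid pooling raw values across hosts. If you need the baseline back and can wait two to three hours for depletion, return to the Skp1 fusion. Otherwise, switch to OsTIR1(F74G) with about 1 µM 5-Ph-IAA, which leaks far less than ordinary OsTIR1. A weaker or estradiol-inducible TIR1 promoter is another alternative if you must sense ordinary auxin, at the cost of slower degradation or an induction step.

Keep the old host frozen until you have made the comparison.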